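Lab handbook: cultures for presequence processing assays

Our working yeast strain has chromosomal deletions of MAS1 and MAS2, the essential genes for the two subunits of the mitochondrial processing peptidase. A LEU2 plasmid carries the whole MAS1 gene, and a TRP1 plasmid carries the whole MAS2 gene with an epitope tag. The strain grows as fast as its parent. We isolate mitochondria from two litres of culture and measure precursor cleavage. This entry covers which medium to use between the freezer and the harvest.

Expand this strain in rich medium as usual.

Relying on viability to maintain two plasmids is unsafe when they carry overlapping pieces of one essential gene. Recombination can then rebuild the intact gene, make one plasmid dispensable and produce faster cells that take over. Such strains need selection for both markers at every stage. Here, each plasmid carries a complete, separate gene. There is no split gene to rebuild, and every living cell must still make both subunits.

1. Streak the frozen stock on synthetic medium lacking leucine and tryptophan, and incubate at 30°C. This routine check confirms that you have taken a strain with the expected markers.
2. Pick a colony into 10 mL of YPD, which contains 1% yeast extract, 2% peptone and 2% glucose. Rich medium is suitable because a cell that loses either essential gene cannot keep dividing.
3. Grow a preculture in the rich medium you will use for the main culture, with the carbon source your assay requires. This lets the cells adapt before the final expansion.
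4. Measure the doubling time, T, in that medium, and allow T × log2(target OD/starting OD) for the main culture. For example, going from OD600 0.05 to 0.8 takes four doublings, or eight hours if T is two hours.
5. Grow the comparison strain in the same medium at the same temperature, because growth conditions affect mitochondrial composition.
6. Harvest in logarithmic phase, as judged from the growth curve. If you need more mitochondria, increase the volume so that the cells remain in the same physiological state.
7. Isolate the mitochondria and run the usual immunoblot for the tagged subunit and a loading control. This lets you relate cleavage activity to the amount of enzyme. No additional screen for a rejoined protein is needed.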